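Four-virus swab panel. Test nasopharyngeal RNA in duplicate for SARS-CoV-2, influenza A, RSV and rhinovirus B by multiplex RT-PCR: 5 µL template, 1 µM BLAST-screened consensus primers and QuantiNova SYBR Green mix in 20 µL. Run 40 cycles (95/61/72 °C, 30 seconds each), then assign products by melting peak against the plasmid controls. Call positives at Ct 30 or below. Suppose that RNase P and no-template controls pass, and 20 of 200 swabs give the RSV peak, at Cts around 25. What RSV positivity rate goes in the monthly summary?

SYBR Green fluoresces when bound to any double-stranded DNA, so the Ct shows only that something amplified. Identity comes from the primers, which determine what can be copied, and from the melting peak, which depends on the product's length and sequence.

A swab also carries nucleic acid from bacteria, fungi and other viruses, so could one of these account for the RSV calls? It would need binding sites for two primers, facing each other a short distance apart and matching well enough to amplify at 61 °C, despite the BLAST screen. Its product would then have to melt at the same temperature as the RSV control. That combination is unlikely. Weak mispriming and primer dimers generally appear late and melt elsewhere, whereas these signals have the right peak and arrive about five cycles before the cutoff, equivalent to roughly 30 times the template needed for a positive call. Cross-amplification gives no good reason to discount them.

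The clean no-template controls also argue against reagent contamination, and the RNase P results show that the swabs yielded amplifiable human material, so all 200 belong in the denominator.

Enter in the monthly summary: **RSV positivity 10% (20 of 200 swabs).**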